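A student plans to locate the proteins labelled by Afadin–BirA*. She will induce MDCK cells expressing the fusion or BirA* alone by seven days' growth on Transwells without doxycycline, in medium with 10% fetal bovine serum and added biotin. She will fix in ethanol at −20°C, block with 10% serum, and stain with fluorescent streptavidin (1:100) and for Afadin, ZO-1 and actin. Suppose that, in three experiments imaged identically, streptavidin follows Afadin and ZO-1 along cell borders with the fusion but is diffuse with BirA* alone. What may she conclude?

Let's imagine that her interpretation proves wrong despite these images, and work backwards. Could we have drawn the border with something other than ligase activity? Endogenous biotinylated proteins are mainly mitochondrial, and sticky streptavidin or bleed-through from ZO-1 should outline the control cells too. Biotin in the serum block could weaken staining, but could not create a fusion-specific border.

Could ethanol have washed away a soluble labelled pool? It may remove some and sharpen the contrast. However, the diffuse signal survives in the BirA* control, so wholesale loss is unlikely, and extraction would not put label at junctions.

What our control really cannot see is which molecules carry the biotin. The fusion labels itself, so we would get a border even if it labelled few neighbours. Self-labelling probably contributes substantially, although days of labelling in a crowded junction make it unlikely to be the whole signal.

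So she may conclude that Afadin targets the active ligase to cell borders, and that the biotinylated protein retained after fixation is concentrated there with Afadin and ZO-1. That supports proceeding with proximity labelling. The images do not identify partners, show direct binding or separate tight from adherens junctions. A streptavidin blot would show labelling beyond the fusion itself, and mass spectrometry would identify those proteins.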